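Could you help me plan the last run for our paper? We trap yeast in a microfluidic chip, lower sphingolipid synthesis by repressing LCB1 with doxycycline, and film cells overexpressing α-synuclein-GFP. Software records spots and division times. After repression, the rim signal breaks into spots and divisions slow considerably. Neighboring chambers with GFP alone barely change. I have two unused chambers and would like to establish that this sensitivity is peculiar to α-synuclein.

Most people would fill those chambers with A30P. However, that mutant binds membranes poorly, so it can remain unaffected even when cells mishandle everything sent to the plasma membrane. Disrupting sphingolipid synthesis can make ordinary GFP punctate and toxic if it merely has a membrane anchor.

Use your two chambers for anchored GFP, with and without doxycycline. Add the final nine residues of Ras2 to GFP's very C terminus, keeping your α-synuclein vector and promoter. Beforehand, confirm rim localization, normal division without repression, and abundance similar to α-synuclein's. Choose a degree of repression that soluble GFP cells tolerate well.

Apply identical spot detection at matched times. Separately, divide each construct's repressed division rate by its unrepressed rate, since plentiful spots need not mean much toxicity. If anchored GFP follows α-synuclein, describe a general defect in handling membrane-targeted proteins. If α-synuclein slows more, that difference alone is potentially specific. The evidence comes from inhibitors and deletion strains, so these chambers will tell you how large the general effect is under LCB1 repression.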